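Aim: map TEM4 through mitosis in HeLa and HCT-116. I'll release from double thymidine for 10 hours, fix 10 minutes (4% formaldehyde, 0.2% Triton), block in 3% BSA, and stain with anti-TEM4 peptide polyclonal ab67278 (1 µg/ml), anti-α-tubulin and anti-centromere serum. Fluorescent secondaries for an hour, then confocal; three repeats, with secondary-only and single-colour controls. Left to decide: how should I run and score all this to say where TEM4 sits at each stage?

Your controls cover secondary background and bleed-through, but neither shows that ab67278 is detecting TEM4. That matters because peptide polyclonals can recognise unrelated proteins, and even modest cross-reactivity concentrated at spindles, poles or midbodies can dominate a scarce target's signal. It would recur in both lines and all three repeats. Peptide competition wouldn't settle it, since it also blocks cross-reactive binding.

Triton during fixation may also extract some soluble or cortical TEM4. Simultaneous crosslinking limits this, but compare a coverslip fixed before permeabilisation.

As planned, you could map the staining but couldn't assign it to TEM4. Add knockout cells or two independent siRNAs in each line, confirm depletion, and stain and image alongside controls at identical settings. Compare matched stages, since depletion may disturb mitosis. Add a DNA stain and classify cells from prophase to cytokinesis by chromosomes and spindle, checking that 10 hours catches mitosis in each line. From z-stacks of roughly 20 cells per stage per repeat, measure background-subtracted intensity at cortex, spindle, poles, kinetochores, midbody and cytoplasm. Call a location TEM4 only where signal clearly falls on depletion, ideally confirmed with tagged TEM4 or an antibody to another epitope.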